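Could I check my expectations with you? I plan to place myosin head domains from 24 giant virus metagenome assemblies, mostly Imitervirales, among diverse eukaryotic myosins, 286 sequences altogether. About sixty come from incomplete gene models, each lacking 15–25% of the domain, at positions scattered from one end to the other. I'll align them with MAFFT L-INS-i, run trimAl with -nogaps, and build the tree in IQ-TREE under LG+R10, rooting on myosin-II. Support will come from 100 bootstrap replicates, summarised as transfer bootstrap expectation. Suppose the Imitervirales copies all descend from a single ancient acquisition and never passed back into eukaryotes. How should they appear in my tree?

The obvious expectation is that a single acquisition with no transfer back gives one Imitervirales clade, with no eukaryotic sequences inside it, sitting within or beside the myosin lineage that donated the gene. With a head domain of roughly 700 residues, you would have a reasonable chance of recovering that, even if the donor stayed uncertain.

Could trimming or the choice of program change it? Usually those choices shift weak branches and leave strong ones alone. But -nogaps removes every column in which even one sequence has a gap, and you have about sixty sequences each missing around a fifth of the domain, in different places. Treating those losses as roughly independent, the chance that a column escapes all sixty is 0.8 to the power of 60, or about one in a million. The missing stretches are contiguous, so that is only a rough guide, but they span the whole domain, and ordinary indels in the other sequences will remove still more.

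That leaves an empty alignment, or at best a handful of columns. IQ-TREE will either have nothing to run on or return an essentially arbitrary tree of 286 sequences. Neither LG+R10 nor another program can recover the deleted information, and transfer bootstrap values, which tend to be more generous than standard ones, would not make any resulting group trustworthy.

I would keep the partial sequences and trim by occupancy, for example with -gt 0.5 or -gt 0.7, then confirm that several hundred columns remain. IQ-TREE treats the gaps as missing data, and a sequence with 75–85% of the domain is usually quite placeable. A second tree using only complete sequences would be a useful comparison.

So with -nogaps, expect no usable tree, even though the single origin is real. The Imitervirales clade becomes the right expectation once you change the trimming.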